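Physiologists varying the solute concentration around a lymph vessel would reasonably take sorbitol for an inert filler. However, it slows the vessel's contractions in its own right, possibly through being metabolised. An apparent response to solute concentration may therefore be partly a response to sorbitol.

Enzymologists place similar faith in phosphate buffer. With KPC-2, an enzyme that breaks down antibiotics, ordinary amounts compete with the substrate, so efficiency reads low although the curves look excellent. In each case, the substance that sets the conditions also changes the outcome. Users of our facility should bring that thought to plans like this one.

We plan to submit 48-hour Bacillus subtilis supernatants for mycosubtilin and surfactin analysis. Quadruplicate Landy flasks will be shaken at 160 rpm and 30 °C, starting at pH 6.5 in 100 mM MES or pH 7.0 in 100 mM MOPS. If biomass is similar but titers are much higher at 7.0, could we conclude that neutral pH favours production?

Here the condition and the concentrated chemical used to impose it change together, so the effects of one can be credited to the other. MES accompanies low pH as sorbitol accompanies high solute concentration, and normal growth is no more a safeguard than a well-fitted enzyme curve. You could reject pH 6.5 when it is actually better for mycosubtilin.

Even at equal starting pH, 100 mM MES can yield roughly sixfold less mycosubtilin than MOPS, and much less surfactin. This rests on one strain, and the mechanism is unresolved.

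Please grow both sets in 100 mM MOPS alone, accepting the modest additional drift, and include an unbuffered control. Send samples taken every 12 hours for at least 72 hours, with pH and biomass readings, so that we can capture both late surfactin accumulation and any peak and decline in mycosubtilin.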